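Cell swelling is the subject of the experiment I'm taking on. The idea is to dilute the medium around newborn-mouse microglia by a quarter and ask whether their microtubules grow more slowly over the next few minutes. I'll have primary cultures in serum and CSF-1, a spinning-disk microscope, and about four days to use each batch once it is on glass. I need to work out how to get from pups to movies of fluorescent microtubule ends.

The choice that governs my schedule is reporter delivery. My instinct would be to transfect mRNA or order a microglia-evolved capsid and wait 5-7 days, which is longer than I have. But that takes for granted that ordinary AAV is too weak or slow. In neonatal mouse microglia grown this way, single-stranded AAV-DJ produces enough plus-tip eGFP for tracking two days after infection. Low expression is what gives discrete comets, and I only need some cells labeled.

I'll triturate P2-P3 brains and grow them for 10-14 days in DMEM with 10% FBS. Next I'll shake the flasks at 300 rpm for 60 minutes and seed the released microglia on collagen IV-coated glass, in the same medium with 10 ng/mL CSF-1. The following morning I'll add the CBh-driven vector at an MOI of 5 × 10^4. For 30,000 cells, that comes to 1.5 × 10^9 vector genomes.

Labs don't all get the same results with this, and microglia can sense viral vectors, so my first batch needs three extra sets of wells: untreated, virus alone, and LPS at 5 µg/mL. At 48 hours I'll compare the percentage of green cells, whether comets can be tracked, survival, and expression of Nos2, Ptgs2 and Il1b. The virus by itself causes no detectable rise in inflammatory markers, though the testing behind that is limited and could miss a brief response.

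I expect clear comets and virus-only cells as healthy and quiet as the untreated ones. If I don't get them, I'll first try a different dose or lot, keeping mRNA or a specialized capsid for a problem that won't go away.

So I'll order the AAV-DJ now, plate on a Monday and infect on Tuesday. On Thursday I'll take 300 frames at one per second, before and after diluting the medium.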